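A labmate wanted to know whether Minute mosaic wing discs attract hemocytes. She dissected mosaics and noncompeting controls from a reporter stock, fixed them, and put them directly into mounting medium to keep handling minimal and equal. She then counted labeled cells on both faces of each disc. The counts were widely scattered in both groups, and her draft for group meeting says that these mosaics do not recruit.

That conclusion is premature. Unwashed discs carry erratic numbers of loosely stuck hemocytes, which can bury recruitment. Washing removes more from controls, and that apparent bias is the very difference to measure.

She should count controls and a known recruiter after zero to five gentle, rotating 10-minute washes in PBS with 0.1% Tween-20. About three or four should leave controls consistently sparse and the recruiter populated, whereas harsh washing empties both. Not every lab sees this separation, so she should verify it, then retest fresh mosaics at her chosen wash number.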